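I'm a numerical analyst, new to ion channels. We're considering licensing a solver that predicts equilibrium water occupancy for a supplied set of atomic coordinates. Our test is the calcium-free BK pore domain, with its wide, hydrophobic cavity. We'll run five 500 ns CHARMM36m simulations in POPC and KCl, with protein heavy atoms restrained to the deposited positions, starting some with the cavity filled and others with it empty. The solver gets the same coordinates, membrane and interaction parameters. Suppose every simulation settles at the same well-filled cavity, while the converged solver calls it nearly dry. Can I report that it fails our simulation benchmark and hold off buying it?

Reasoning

The comparison is meaningful if the simulations reach equilibrium and both methods describe the same system. Water crosses a nanometre-sized cavity in well under a nanosecond, and wetting transitions commonly take nanoseconds to tens of nanoseconds. Agreement between filled and empty starts over 500 ns therefore makes trapped water states unlikely. Restraints largely remove pore collapse or widening as an explanation, and shared parameters mean that force field errors do not excuse disagreement.

The membrane is less firmly matched, because its atoms move. Calcium-free BK has lateral openings between its pore helices through which lipid tails can approach or enter the cavity. A cavity about 1.5 nm across has a volume near two cubic nanometres, enough for some sixty waters, while one acyl chain occupies nearly half a cubic nanometre. A few tails could thus change hydration substantially, and their rearrangement can outlast these runs.

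The direction of that effect matters, though. Lipid entry would tend to dry the simulated cavity, producing a misleading disagreement with a solver that predicted it wet. Here the simulations are wet and the solver is dry. If slow lipid entry has been missed, it is also absent from the membrane supplied to a solver that only equilibrates water, so it cannot justify the dry prediction. Salt is a weak explanation too, since at ordinary concentrations this volume holds less than one ion pair on average. Small restrained fluctuations could tip a marginal cavity, but consistently full occupancy gives little sign of one.

Yes, it is reasonable to report, with good confidence, that the solver fails this benchmark and to hold off buying it. The report should specify that the result concerns the restrained structure and supplied membrane, without claiming that the real calcium-free channel is wet.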